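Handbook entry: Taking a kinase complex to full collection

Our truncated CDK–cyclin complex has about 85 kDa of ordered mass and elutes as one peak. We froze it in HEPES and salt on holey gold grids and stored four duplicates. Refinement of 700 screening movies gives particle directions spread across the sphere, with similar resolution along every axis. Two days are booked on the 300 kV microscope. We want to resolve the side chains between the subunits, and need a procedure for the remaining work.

The screening particles already cover the sphere, and resolution is similar in all directions. These grids can go forward as they are.

Small kinase–cyclin complexes sometimes present almost a single view, probably because one face sticks to the air–water interface. Their maps smear along that direction, and it is then worth refreezing with about 200 µM of a short, lysine-rich additive peptide. This sample has no shortage of views for an additive to correct.

1. Keep the construct and buffer unchanged. The screening result applies to this preparation, and a new formulation would need its own screen.
2. Load the screened grid together with its duplicates. Begin with the screened one, because its behaviour is known.
3. Record an atlas and choose holes with thin, intact ice and well-separated particles. An 85 kDa complex gives little contrast, so extra ice makes alignment harder.
4. Leave the stage untilted. Tilting lengthens the path through the ice, and the views it would supply are already present.
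5. Collect at 300 kV with pixels of about 0.5 Å, a total exposure of 70 electrons/Å² and 0.8–1.8 µm underfocus. These settings preserve fine detail while giving enough contrast to align small particles.
6. Run live 2D classification and 3D refinement. They reveal poor ice or damaged particles early, and confirm that each duplicate behaves like the first grid.
7. Use the whole booking. Reaching high resolution at this size can take tens of thousands of movies, and with broad coverage the extra particles improve the map in every direction.
8. Inspect local resolution at the subunit interface before building. The overall figure can hide a mobile region, so model side chains only where the density supports them.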